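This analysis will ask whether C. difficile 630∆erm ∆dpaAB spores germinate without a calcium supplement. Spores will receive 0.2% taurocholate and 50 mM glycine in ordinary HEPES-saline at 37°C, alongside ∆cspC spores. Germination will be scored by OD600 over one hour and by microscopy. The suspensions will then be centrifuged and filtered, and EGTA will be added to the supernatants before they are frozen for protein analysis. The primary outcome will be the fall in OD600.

EGTA compromises a minus-calcium control when it is present during germination. In this background, inhibition begins at 2–10 µM, even though the spores germinate without added calcium. Here it enters only after scoring is complete and the spores have been removed, so it cannot affect the readings.

Each trace will be normalized to its starting value and compared with ∆cspC to account for settling. No chelator titration or calcium add-back is needed. All germination readings will be retained and reported as obtained with no added calcium.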